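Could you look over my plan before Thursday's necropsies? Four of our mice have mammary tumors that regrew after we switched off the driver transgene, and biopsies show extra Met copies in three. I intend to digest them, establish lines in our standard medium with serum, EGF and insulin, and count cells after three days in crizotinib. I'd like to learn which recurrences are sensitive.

Add hepatocyte growth factor (HGF) at 250 ng/mL when you first plate, keeping a smaller flask without it. Even amplified Met can need its ligand, and your supplements may not substitute. Cells that barely divide can then look insensitive.

Test vehicle and 500 nM crizotinib, each with and without HGF. Compare doublings, log2(final count/starting count), within each HGF condition, and never call resistance against a control that didn't grow. Support for this is limited and other labs report mixed results, so let the paired cultures show which lines need it.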